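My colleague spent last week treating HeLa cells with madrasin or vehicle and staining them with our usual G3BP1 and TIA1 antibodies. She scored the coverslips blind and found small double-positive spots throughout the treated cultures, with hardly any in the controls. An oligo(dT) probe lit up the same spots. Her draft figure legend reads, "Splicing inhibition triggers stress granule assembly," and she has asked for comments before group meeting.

Repeat the comparison with and without 0.25 mM arsenite for the last 30 minutes, and include pladienolide B (0.5 μM, 6 and 24 h). Resting controls are already near zero, so her design could never show a loss of granules. Under challenge, expect pladienolide B to shrink granules early and nearly eliminate them later, which would reverse her conclusion. She should record both area and the share of positive cells, titrating as needed because these conditions rest largely on one cell line.

The spots also need identifying, since none of her three stains is specific to stress granules. Alongside arsenite controls, she should take line profiles for eIF3b, eIF4B and RPS6, try cycloheximide (100 μg/ml, 30 min) and ISRIB pretreatment (5 μM, 3 h), and blot for phosphorylated and total eIF2α. Madrasin spots characteristically lack those proteins, withstand both drugs and arise without extra phosphorylation. The combined pattern is what counts.

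For now, the legend should read, "Madrasin induces puncta containing G3BP1, TIA1 and poly(A) RNA." Nothing yet ties them to splicing.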